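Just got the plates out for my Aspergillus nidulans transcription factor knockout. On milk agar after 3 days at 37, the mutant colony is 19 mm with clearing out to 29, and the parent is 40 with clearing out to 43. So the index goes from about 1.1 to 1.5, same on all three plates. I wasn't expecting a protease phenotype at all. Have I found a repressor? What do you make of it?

Possibly, but slower growth alone could explain it. The rim really is wider (5 mm versus 1.5 mm), but halving colony diameter inflates the index, and the parent may be overrunning its own halo.

- Compare growth on glucose minimal medium, and put an unrelated slow grower on milk agar. A similar halo would point to a size effect. Meanwhile, try marking today's colony edges and keeping the plates bagged at 4 °C for a week. If growth stops at the marks, enzyme already secreted may clear further and reveal the parent's hidden halo.
- For the deciding test, grow both strains overnight, then transfer washed mycelium to milk medium with and without 1% glucose plus 10 mM ammonium. Assay supernatants with azocasein at about 4, 8 and 24 hours, normalising to dry weight. Higher activity, especially with glucose and ammonium present, would support derepression.
- If that holds, measure prtA transcript and complement the knockout, checking that the strains' auxotrophic markers match. The effect could still be indirect.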